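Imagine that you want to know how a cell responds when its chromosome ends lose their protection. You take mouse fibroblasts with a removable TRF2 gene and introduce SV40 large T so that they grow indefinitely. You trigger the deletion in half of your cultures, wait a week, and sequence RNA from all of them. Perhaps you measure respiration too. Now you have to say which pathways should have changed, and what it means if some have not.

Expression data from large T cells can still carry a strong p53 signature. The viral protein holds p53 in check, but the gene remains. When many chromosome ends signal damage day after day, enough p53 probably becomes active to drive transcription. Anyone who treats these cells as knockouts will predict a flat line for what may be one of the most strongly induced genes.

Your first job, then, is to ask whether p53 is missing or merely restrained, and to set that restraint against how severe and prolonged the damage is. Here it is restrained, and the damage is relentless.

Second, commit to a prediction. Cdkn1a and the p53 targets as a group go up, and the cells stop multiplying. Mdm2 should rise too, though its magnitude is less certain.

Third, go to the bench. Use quantitative PCR against undeleted cultures to size the response. Show that TRF2 and its partner RAP1 fall. Seed cells for colonies, because any that dodged deletion will keep dividing and water down your signal.

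Fourth, rank the sequencing results and ask whether the Hallmark p53 set and a senescence set gather near the top. Never rest the case on Cdkn1a, which has other inducers. Look for company from Mdm2 and Gdf15.

Fifth, and only now, interpret whatever failed to change. If the targets rose, you cannot explain quiet mitochondrial genes by declaring p53 inactive. Try to repeat that negative finding in primary cells. As for respiration, damaged cells get bigger, so divide by citrate synthase activity to account for mitochondrial mass.

Keep the boundaries in mind. This rests on slim evidence that supports a direction, leaves room for some dampening, and does not directly establish p53 dependence. With mild or brief damage, human cells or another oncoprotein, you must measure afresh.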